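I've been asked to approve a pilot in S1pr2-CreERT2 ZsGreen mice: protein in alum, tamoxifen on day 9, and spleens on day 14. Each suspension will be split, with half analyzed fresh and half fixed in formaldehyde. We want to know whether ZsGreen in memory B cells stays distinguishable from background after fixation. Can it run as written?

Uneven tamoxifen uptake comes to mind first, but splitting each spleen cancels that. Then there is the use of a supposedly specific label, which may cover more than its name suggests. I remember the antibody against doubly phosphorylated myosin light chain that also detects a mutant with just one phosphate.

This driver can likewise mark activated B cells that skip the germinal center, perhaps half of labeled memory. Reports are mixed, so I would check with a division reporter before making any claim about origin.

But that error needs such a claim, and we are making none. Cells from either route contain the same fluorescent protein, and both tubes start with the same mixture. Their ancestry cannot change whether the signal survives fixation. I'll approve the pilot unchanged and compare the paired tubes.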